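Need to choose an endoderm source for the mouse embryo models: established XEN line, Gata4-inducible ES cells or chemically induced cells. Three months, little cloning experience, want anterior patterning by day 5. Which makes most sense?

I'd use Gata4-inducible ES cells, provided you can get a validated line. They resemble early primitive endoderm and form anterior visceral endoderm more reliably than XEN cells.

1. Request the line now, since transfer paperwork can take weeks, and bank early passages.
2. Confirm induction by GATA4 and SOX17 staining, then pulse with 1 µg/ml doxycycline for about six hours before assembly.
3. Start with roughly 5 induced, 5 wild-type ES and 16 trophoblast stem cells per microwell.
4. On days 4 to 5, look for one-sided CER1 or LEFTY1 opposite Brachyury. Seed generously, as only a minority develop properly.

If the line can't arrive within a month, choose chemical induction, which avoids cloning but needs more optimisation. XEN cells suit assembly practice, but their parietal bias limits anterior patterning. Start near five per microwell, as extra XEN can wrap the ES cluster and shut trophoblast out. This may vary between labs, so check ES-trophoblast contact at a few doses.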